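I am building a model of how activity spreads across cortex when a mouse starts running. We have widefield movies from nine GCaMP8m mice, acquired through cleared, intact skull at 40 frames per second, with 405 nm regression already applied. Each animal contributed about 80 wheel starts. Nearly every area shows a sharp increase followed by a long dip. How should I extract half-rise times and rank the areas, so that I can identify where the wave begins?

Your ranking depends on how much of each rise is calcium, so establish that first. Even plain GFP can brighten rapidly and then fade at running onset under cleared skull, as blood absorption changes. At up to a few percent ΔF/F, this can shift half-rise times and reorder areas. Regression against 405 nm may miss it because that wavelength is absorbed differently and samples different depths.

1. For new animals, use a dorsal glass window if feasible. Expect much less of the fast artifact, although the slow dip will persist.

2. Above all, record GFP-only mice with the same expression pattern, optics, wheel behavior, and any drugs. Your existing movies need cleared-skull controls, and any windowed cohort needs its own.

3. Apply identical processing, including the regression. Use ΔF/F = (F − F0)/F0, where F0 is fluorescence before the start, and average by area over speed-matched starts.

4. Inspect the corrected GFP averages during the rise and the dip. If both are flat, your regression is reasonable. Anything left estimates contamination. If you tune a better correction on these controls, evaluate it on mice excluded from tuning.

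5. Form GCaMP-minus-GFP traces for each area. Only where the response clearly exceeds the control, find the time at which that difference reaches half its peak. Bootstrap mice and then starts, recomputing the ranking each time. Brightness and background differ between groups, so treat the result as approximate and leave close ranks unresolved.

6. Prefer timing contrasts between cell types or conditions with equivalent movement, since these should share much of the artifact. Verify the leading area with electrophysiology or two-photon recordings of cell bodies.

Evidence on this effect is still narrow, and your controls will show how much it matters here. The rise probably includes real activity, but without them you should report fluorescence latencies and leave the wave's neural origin open.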